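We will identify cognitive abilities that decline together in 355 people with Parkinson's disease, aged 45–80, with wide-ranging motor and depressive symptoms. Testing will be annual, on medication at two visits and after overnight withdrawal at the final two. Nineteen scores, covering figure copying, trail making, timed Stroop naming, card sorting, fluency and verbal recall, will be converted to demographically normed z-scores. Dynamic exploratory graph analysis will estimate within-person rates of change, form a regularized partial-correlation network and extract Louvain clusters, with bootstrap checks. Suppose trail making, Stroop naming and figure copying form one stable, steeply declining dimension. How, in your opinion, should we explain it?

The medication state changes halfway through follow-up, and the three clustered tests all depend on movement. Trail making requires fast pencil work, Stroop naming requires rapid speech, and figure copying requires fine hand control. Overnight withdrawal worsens bradykinesia and often tremor, so these scores can fall at the last two visits without any lasting cognitive loss.

This bears directly on the analysis. The on-to-off step enters the estimated rates of change as decline. People with larger medication responses will drop further on all three tests together, producing the correlated changes from which the network is built. Motor progression pushes in the same direction, while card sorting and recall should be less affected. Bootstrapping would reproduce this cluster faithfully, because the bias is present in every resample.

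Demographic norms largely address age, sex and education, but do nothing about motor state. Depression could add some slowing, although withdrawal is the stronger explanation because it coincides with time for everyone.

I would describe the dimension as declining performance on motor-dependent tasks, probably inflated by withdrawal, and would not label it executive or visuospatial degeneration. True cognitive slowing may contribute, but this design cannot cleanly separate it. Compare change within the on pair and the off pair of visits with change across the switch, adjust for concurrent motor and depression scores, and examine trail making B/A ratios and Stroop interference. Ideally, test the final visits on medication as well.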